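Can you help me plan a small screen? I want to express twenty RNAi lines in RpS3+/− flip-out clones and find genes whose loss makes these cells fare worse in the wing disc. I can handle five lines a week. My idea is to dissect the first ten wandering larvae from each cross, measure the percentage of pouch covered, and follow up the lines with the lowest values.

That ranking would favour crosses where you happened to pick mostly males. Minute cells cover less of the male pouch, sometimes with little overlap between the sexes, so an inactive line could become your best enhancer.

Start with a pilot of the control and a few lines, heat-shocked together. For each genotype, take about 15 larvae of each sex from the same vial. Divide loser area by pouch area, compare males with females, and check whether any RNAi effect holds in both.

If the sexes differ, try running the screen in females alone, whose higher coverage leaves more room for a decrease. Include control females every week, because batches differ even when sex is fixed.

Measure death as well, since it does not always track area. Stain for cleaved Dcp-1 at 1:2500, image the entire pouch at 1 µm intervals, and score the fraction of apoptotic losers within 8 µm of the clone edge.

Follow up the lines that repeatedly fall below their own week's same-sex control.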